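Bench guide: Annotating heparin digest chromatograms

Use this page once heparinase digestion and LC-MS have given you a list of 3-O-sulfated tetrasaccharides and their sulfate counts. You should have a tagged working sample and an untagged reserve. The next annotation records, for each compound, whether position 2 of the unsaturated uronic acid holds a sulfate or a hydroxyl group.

Analysts customarily equate Δ4,5-glycuronidase resistance with 2-O-sulfation, but many of these tetrasaccharides lack that sulfate and still go uncut.

1. Treat one tagged aliquot with Δ4,5 2-O-sulfatase and leave another untreated, because removing the group demonstrates its presence.

2. Require both a 79.96 Da loss and a retention change, since sulfate can also detach in the ion source.

3. Measure the reserve's spectra alongside both reference types, because terminal 2-O-sulfation shortens the wavelength of the 232 nm maximum by approximately 2 nm.

4. Finalize only concordant annotations, as either test alone can mislead.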